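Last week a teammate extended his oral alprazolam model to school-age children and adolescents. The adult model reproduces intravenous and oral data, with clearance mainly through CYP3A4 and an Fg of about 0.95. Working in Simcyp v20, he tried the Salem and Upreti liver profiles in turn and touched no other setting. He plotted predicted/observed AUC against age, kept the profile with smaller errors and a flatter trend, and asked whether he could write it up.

He should write it up as it stands. Changing only the hepatic selection is a fair comparison for this compound.

A reviewer might hesitate because that selection also alters intestinal CYP3A4 in v20. Salem brings a gut curve that rises towards adult levels, and Upreti brings no gut ontogeny. When most of an absorbed dose is metabolised in the gut wall, as with tacrolimus, an unsuitable intestinal curve can put AUC out by about twofold. The gut then has to be specified explicitly and tested as its own factor.

Here, however, Fg is about 0.95. Oral AUC is proportional to Fg, and abolishing gut metabolism altogether would raise it by only about 5%. Doubling gut activity would lower it by a similar amount. Any substantial difference between his runs therefore comes from the liver, and further intestinal scenarios would add little.

His report should give the software version, the chosen profile and the fold errors. Experience with these profiles varies among laboratories, so anyone reusing his choice should check it against their own observations, as he did.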